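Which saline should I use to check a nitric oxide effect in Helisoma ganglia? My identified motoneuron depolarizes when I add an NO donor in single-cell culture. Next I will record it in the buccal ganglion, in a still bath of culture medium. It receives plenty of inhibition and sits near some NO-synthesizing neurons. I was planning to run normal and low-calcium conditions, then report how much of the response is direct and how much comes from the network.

Low calcium will not separate those cleanly. Along with blocking synapses, it can reduce NO synthesis and silence the calcium-activated potassium channels that NO inhibits. Cadmium has the same problem and can remove the sustained response even in an isolated cell.

First ask whether the ganglion already supplies a saturating amount of NO. If so, your donor will do almost nothing, however sensitive the neuron is. This is called occlusion, and you can test it as follows.

1. Confirm that the NO-producing neighbors survive your dissection. NO diffuses, so they need not synapse on your cell.
2. Use the same donor dose in culture and ganglia. Measure the potential between spikes before application and at 30 seconds and 3 minutes. Extra synaptic events do not by themselves imply a baseline shift.
3. Pretreat separate ganglia with 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours. This is the essential group, because it loses NO production while keeping the targets functional. Adjust the duration if necessary until recovery levels off, and incubate vehicle controls equally long.
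4. Add the donor, which bypasses the inhibited synthase. Calculate the potential after minus the potential before for each cell, and compare inhibited with vehicle ganglia directly. A return toward the culture response supports occlusion.
5. Check the baselines. Losing a steady depolarizing signal should leave inhibited cells more negative, and an NO scavenger should do the same in untreated ganglia.
6. If the response stays small, look into incomplete inhibition, poor drug access, opposing synaptic input and changes acquired in culture.

Support for this comes from limited work on one cell type, with saturation inferred without measuring NO. The vehicle, baseline and scavenger checks are sensible additions that will help you judge your own case. Occlusion is less likely if release is weak or intermittent, or if you switch to perfusion that washes NO away.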